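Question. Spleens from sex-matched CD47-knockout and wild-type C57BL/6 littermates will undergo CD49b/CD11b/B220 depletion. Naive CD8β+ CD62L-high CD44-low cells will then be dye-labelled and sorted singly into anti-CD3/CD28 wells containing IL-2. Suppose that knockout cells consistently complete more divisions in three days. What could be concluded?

Model answer. Age and sex cannot explain the result, because the donors are matched littermates.

The preparation begins by keeping whatever a reagent leaves behind, which risks admitting targets that it missed. Neuroanatomists meet this when they assign every untraced cortical neuron to one class, thereby including early-born cells that the tracer never reached.

This depletion does miss immature NK cells lacking its three markers. They are enriched in CD47-deficient spleens and divide more in knockout cultures, so directly plated kit products need CD3, CD4, CD8 and NK1.1 staining before and after stimulation.

However, those cells must enter the wells to affect the result. Here each well's only founder is chosen for CD8β, which mouse NK cells do not express. The divisions can therefore be compared as planned, and the ordinary conclusion stands: naive CD8 T cells from knockout mice divide more under these conditions.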